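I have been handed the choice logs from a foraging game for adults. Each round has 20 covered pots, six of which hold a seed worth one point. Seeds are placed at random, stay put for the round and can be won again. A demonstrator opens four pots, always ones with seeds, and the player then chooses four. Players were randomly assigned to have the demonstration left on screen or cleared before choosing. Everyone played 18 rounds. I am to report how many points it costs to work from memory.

My first thought is to compare group means, but I should consider whether clearing the screen could change what players try to do. Some adults respond to a hidden demonstration by reproducing all of it, failures included, even after passing comprehension checks. They lose points while remembering every location, and an average makes them look forgetful. Where that can happen, I need to classify each person's strategy first.

It requires failures to copy, though, and this demonstrator opens only pots with seeds. A player who imitates everything and a player who seeks the most points will aim for the same four pots. Copying is optimal, so it cannot create a deficit. The ordinary comparison will do.

1. For each round, I will count M, the demonstrated pots that the player left out.

2. I will convert that count to expected points lost. Two seeds remain among the 16 unopened pots, so a replacement pick pays with probability 1/8. Each omission trades a certain point for that chance, making the loss 7M/8.

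3. I will average the loss over each player's 18 rounds. People were the units assigned to conditions, so each contributes one value.

4. I will plot those values by group and check any extreme ones against the logs for recording faults.

5. I will subtract the mean for the on-screen group from the mean for the cleared group and give a Welch 95% confidence interval. The standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its size.

The on-screen group supplies the baseline for slips and exploration. I will report the extra loss as the cost of working from memory, in points per round, for demonstrations of four rewarded locations.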